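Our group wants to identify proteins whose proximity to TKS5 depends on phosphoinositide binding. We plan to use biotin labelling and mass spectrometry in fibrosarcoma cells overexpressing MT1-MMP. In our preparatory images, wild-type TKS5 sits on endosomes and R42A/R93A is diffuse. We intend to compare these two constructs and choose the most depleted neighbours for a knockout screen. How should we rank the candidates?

Labelling depends on where TKS5 sits, which reflects both lipid and protein contacts. For each candidate's log abundance:

WT − double = (WT − R42A) + (R42A − double).

The first term reflects lipid binding, which R42A makes undetectable while mostly preserving MT1-MMP association and endosomal residence. The second adds R93A, which by itself abolishes association and residence while largely sparing lipid binding. Your comparison therefore counts partner-dependent neighbours as lipid-dependent.

Rank by WT − R42A, after confirming both single mutants' lipid binding and MT1-MMP co-immunoprecipitation with full-length and PX-only constructs.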